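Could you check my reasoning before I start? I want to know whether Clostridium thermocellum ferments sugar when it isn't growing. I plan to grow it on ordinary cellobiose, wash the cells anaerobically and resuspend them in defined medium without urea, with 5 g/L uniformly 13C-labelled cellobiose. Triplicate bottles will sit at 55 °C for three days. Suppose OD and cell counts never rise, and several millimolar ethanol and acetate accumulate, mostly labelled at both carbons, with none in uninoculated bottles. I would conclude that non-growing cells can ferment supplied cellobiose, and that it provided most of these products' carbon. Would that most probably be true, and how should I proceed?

The first alternative I would consider is fermentation of material carried over from the preculture, since washed cells can retain storage carbohydrate. But that carbon would be unlabelled, as would carbon from dead cells or medium components such as cysteine. Ethanol and acetate labelled at both positions must draw their carbon from your supplied cellobiose. Isotope exchange could put label into an existing product pool, but would not explain several millimolar of net accumulation with most molecules doubly labelled.

Could the conversion happen without cells? The uninoculated bottles rule out chemistry in the warm medium. Released enzymes might cleave cellobiose, but taking it all the way to ethanol and acetate requires a complete pathway and recycled cofactors, which would be greatly diluted after lysis. A contaminant is also an unlikely explanation, since it would have to contribute substantially at 55 °C without showing up as increased counts.

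The more serious question is whether flat counts conceal growth balanced by death. Omitting urea does not remove every nitrogen source, and lysing cells can feed their neighbours, so a little turnover is possible. Still, assuming urea is your recipe's main nitrogen source, recycling should support only limited growth, and you have both OD and counts showing no increase. Nor does the amount of product demand growth. You are supplying about 14 mM cellobiose, enough in principle for over 50 mM of ethanol plus acetate, so a few millimolar is a modest conversion for a resting suspension.

I think your conclusion would very probably be true, with non-growing understood in its usual sense of no net population growth. It does not require the cells to stay active for all three days. Go ahead with the triplicate experiment as planned, and report the product concentrations and doubly labelled fractions alongside OD and counts.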